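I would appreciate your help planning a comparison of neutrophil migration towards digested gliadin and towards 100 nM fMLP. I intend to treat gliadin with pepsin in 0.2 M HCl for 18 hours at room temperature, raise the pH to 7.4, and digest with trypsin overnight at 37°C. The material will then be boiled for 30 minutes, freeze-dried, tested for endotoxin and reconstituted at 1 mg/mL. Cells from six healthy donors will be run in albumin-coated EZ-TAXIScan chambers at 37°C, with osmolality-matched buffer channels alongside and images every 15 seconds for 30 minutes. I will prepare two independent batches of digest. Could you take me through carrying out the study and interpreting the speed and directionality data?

Suppose the digest attracted neutrophils, the controls passed, and gliadin was nevertheless not responsible. The cause would have to be something introduced during preparation. Active protease is one candidate, but pepsin is irreversibly inactivated at pH 7.4, and overnight autolysis followed by 30 minutes of boiling should leave negligible trypsin activity.

Another candidate is bacterial growth during the trypsin step, since formyl peptides survive boiling and escape endotoxin testing. This would require appreciable growth after 18 hours in strong acid, in both batches. That is unlikely with sterile vessels and filtered enzyme and base, and plating a sample before boiling checks it cheaply.

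The plan can therefore proceed. Reconstitute each batch in assay buffer, clear insoluble material, and check pH and osmolality, remembering that neutralisation salt contributes to the dried weight. An enzyme-only mock digest is a useful extra. Use neutrophils within a few hours of isolation, align them at the channel edge, and run both batches, fMLP and matched buffer for every donor. Track cells by a fixed rule, recording the fraction that move, speed as path length over time, and directionality as displacement up the gradient over path length. Compare paired donor means.

Expect fast, directed movement towards fMLP and little net movement in buffer. Directionality above buffer with both batches indicates chemotaxis towards the digest, whereas increased speed alone suggests chemokinesis. Similar values for digest and fMLP would show comparable responses at these doses, without establishing equal potency or a shared receptor.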